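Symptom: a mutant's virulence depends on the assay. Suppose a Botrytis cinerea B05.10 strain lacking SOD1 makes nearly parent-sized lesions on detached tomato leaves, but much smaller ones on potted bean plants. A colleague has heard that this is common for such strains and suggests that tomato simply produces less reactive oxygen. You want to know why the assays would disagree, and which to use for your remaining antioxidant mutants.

Explanation: The disagreement is expected. B05.10 mutants defective in removing reactive oxygen species lose little or no virulence on detached tomato and show stronger defects on attached bean, Nicotiana benthamiana and Arabidopsis, chiefly when they lack SOD1. The cause is unsettled. Your colleague's weaker oxidative burst is one possibility, but detachment could be responsible instead. Your two assays differ in both species and attachment, so they cannot separate these.

Remedy:

1. Infect all four hosts simultaneously with the parent and every mutant. This matters most. Switching to just one other host leaves gaps, since ap1 looks normal on Arabidopsis, while only Arabidopsis shows ap1sod1 to be weaker than sod1.

2. Plan three runs, with five plants per host and at least three inoculations per plant and strain.

3. Prepare ungerminated conidia at 100,000/mL. Pregermination raises the parent's tolerance of reactive oxygen.

4. Give bean and tomato 20 µL droplets in Gamborg's B5 with 25 mM glucose. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.

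5. Score lesions at 60 hours. Fit a strain × host interaction to test whether the gap between mutant and parent changes with the host.

6. If you hope to use detached tomato alone later, inoculate the parent, the mutant in question and sod1 on attached and detached leaves of same-age tomato plants, and on attached bean. Use one spore batch and identical droplets. A defect that appears on attached tomato but fades on cut leaves points to detachment. One that stays faint on both, yet is clear on bean, points to the host.

Decision: Keep the detached assay only for mutants whose defect it shows equally well. For the strain described here, base the virulence conclusion on the full host panel.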